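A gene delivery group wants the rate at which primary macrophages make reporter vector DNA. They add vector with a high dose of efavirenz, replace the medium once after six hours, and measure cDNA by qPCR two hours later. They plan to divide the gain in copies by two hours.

One medium exchange leaves intracellular inhibition unknown. Synthesis approximately equals the uninhibited rate times S/(1 + C/K), where S is the surviving particle fraction, C is residual drug and K is the half-inhibitory concentration. Both decay and carryover therefore lower the slope, and other effects may lower it further. Slow recovery can follow nevirapine, although that limited evidence may not transfer here. Sample pulsed, untreated and continuously treated cultures hourly, with matched medium changes. Calculate recovery as (pulsed slope − continuous slope)/(initial untreated slope), and use the planned division only if this promptly approaches one.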